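Dear student,

People who track fruit flies tend to assume that a lid is harmless as long as the flies can walk beneath it. Yet one millimetre less headroom can make their paths more crooked and their social partners fewer. Clearances that look equally adequate can produce quite different movement, which brings me to your project.

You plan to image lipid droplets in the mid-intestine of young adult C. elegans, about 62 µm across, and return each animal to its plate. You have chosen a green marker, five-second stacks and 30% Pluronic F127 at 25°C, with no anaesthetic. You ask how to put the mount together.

You too are putting an animal under a roof, where slight changes of height can matter greatly. Just as room to walk doesn't guarantee a fly's freedom, touching the glass doesn't guarantee a worm's restraint, and a sliding worm will give you distorted droplets. Your aim is the reverse of the fly tracker's, so your roof must come down.

Unsqueezed adults can cover some 120 µm during a stack, and a gentle squeeze with 40 µm spacers still allows about 24 µm. Use 30 µm polystyrene beads, which roughly halve their thickness and should leave only 1–2 µm. Add the beads at 4°C and press until the coverslip rests on them. Worms tolerate ten minutes of this well. Others have had mixed results, so please film a mid-body landmark in several animals first.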